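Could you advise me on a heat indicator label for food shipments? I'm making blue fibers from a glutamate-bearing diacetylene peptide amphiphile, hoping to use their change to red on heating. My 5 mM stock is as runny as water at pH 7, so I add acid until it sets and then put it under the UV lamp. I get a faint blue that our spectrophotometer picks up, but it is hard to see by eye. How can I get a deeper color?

Try irradiating the runny stock first. It may already contain fibers, and acid can reduce their polymerization even as it gels them, probably by shifting the packing the reaction needs. Expose samples at pH 5, 7 and 9 without added salt, taking spectra from 30 seconds to an hour. Refine around the pH with the greatest integrated absorbance over 400 to 700 nm, checking that A640/A530 is high, since you need blue. Accept that condition even if it stays liquid. Support for pH 7 is limited, so let your spectra decide.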